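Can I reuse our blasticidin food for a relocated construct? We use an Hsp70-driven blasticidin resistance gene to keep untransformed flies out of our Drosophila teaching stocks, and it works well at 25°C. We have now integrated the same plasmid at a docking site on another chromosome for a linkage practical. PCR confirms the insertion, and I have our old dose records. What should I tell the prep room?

Ask them to recalibrate first. Basal Hsp70 expression can protect against blasticidin at one site and fall short at another, and simply lowering the dose risks admitting non-carriers. Test the new cross and non-carriers across several doses plus vehicle, both unheated and with 30 minutes at 37°C on days 1, 3, 5 and 7 after setup. Divide each adult count by the vehicle count under the same heat treatment. Adopt the lowest dose that eliminates non-carriers without appreciable carrier loss, using heat if needed. Expect particular need for induction if you ever switch to hph.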